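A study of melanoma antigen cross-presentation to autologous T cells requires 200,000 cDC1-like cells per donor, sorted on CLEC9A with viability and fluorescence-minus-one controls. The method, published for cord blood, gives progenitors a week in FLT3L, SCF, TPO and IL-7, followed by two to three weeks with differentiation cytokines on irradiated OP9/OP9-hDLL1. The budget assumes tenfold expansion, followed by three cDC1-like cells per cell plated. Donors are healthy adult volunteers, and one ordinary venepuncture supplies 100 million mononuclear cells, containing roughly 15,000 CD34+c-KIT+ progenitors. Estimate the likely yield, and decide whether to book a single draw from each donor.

Fifteen thousand progenitors expanded tenfold give 150,000 cells to plate, and three cDC1-like cells from each give 450,000. That is 2.25 times the requirement before any losses. If staining controls and sorting consume an illustrative third, 300,000 remain, so the culture must achieve about two thirds of its budgeted output.

Both multipliers, however, belong to a cord blood method, and these progenitors come from adult circulation. Sharing CD34 and c-KIT does not make the two populations equivalent. Adult progenitors generally proliferate less and contain a different mixture of lineage potentials, so both expansion and cDC1 output could fall, and the shortfalls would multiply. Halving each gives about 112,000 cells before sorting and 75,000 afterwards. Threefold expansion followed by one cell per cell plated gives only 30,000 after sorting. These figures are scenarios, but they show how little decline the budget tolerates. Adults also differ in progenitor frequency and growth, so an adequate average could still leave several donors short.

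The other concerns are smaller. Viability and fluorescence-minus-one controls address dead cells and gate placement, while CLEC9A is a suitable marker for the intended population. Irradiation prevents feeder overgrowth. Autologous T cells can be frozen from the abundant CD34-negative fraction, so they need not compete for starting material. None of this restores missing progenitor output, and a shortage would emerge only after three to four weeks of culture.

The 450,000 is therefore an optimistic figure. A yield in the tens of thousands to low hundred thousands is more plausible, with a substantial risk of missing 200,000.

Do not book the cohort on a single draw yet. First take one draw from each of three adults through the full protocol and count live, sorted CLEC9A-positive cells. If all three comfortably exceed 200,000, book single draws. Otherwise, book leukapheresis, sizing the progenitor input from the lowest yield observed.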